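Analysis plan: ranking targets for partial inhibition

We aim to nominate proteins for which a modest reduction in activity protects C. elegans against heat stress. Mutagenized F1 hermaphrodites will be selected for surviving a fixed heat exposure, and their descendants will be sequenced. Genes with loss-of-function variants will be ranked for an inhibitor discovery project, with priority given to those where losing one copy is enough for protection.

The ranking depends on whether one mutant copy protects by itself, which neither F1 selection nor rescue of a homozygous line establishes. In worms on excess iodide, certain pairs of recessive mutations protect double heterozygotes while leaving single heterozygotes sensitive. A line can also lose one partner. Since that loss is inferred from a lone iodide isolate, we will treat it as an open possibility under heat selection.

We will sequence each line's earliest unbackcrossed stock and retain heterozygous variants. Each leading allele will be rebuilt by CRISPR in unmutagenized animals. The primary comparison will be survival of heterozygous versus wild-type hermaphrodites at the screening exposure, with homozygotes scored alongside.

Where only homozygotes are protected, we will map the trait in early material and screen the interval's candidates by RNAi in wild type. Proposed pairs will be tested as double heterozygotes against each single heterozygote, with lethal alleles kept over balancers.

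Confirmed pairs will be listed as combination targets. Only genes whose rebuilt loss-of-function allele protects as a single heterozygote will enter the top tier for partial inhibition.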